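An electrophysiologist naturally assumes that a true proton current reverses near the voltage predicted from pH. But in tiny monocytic cells from mouse tumours, electrical leak drags the apparent reversal toward zero, so that requirement would probably disqualify many good recordings.

Chromatin researchers likewise expect nucleosomes, the spools that package DNA, to protect fragments of a standard length from nuclease. Fragile ones get cut shorter and miss the size window, so occupied DNA looks vacant. Both definitions exclude an atypical but real class.

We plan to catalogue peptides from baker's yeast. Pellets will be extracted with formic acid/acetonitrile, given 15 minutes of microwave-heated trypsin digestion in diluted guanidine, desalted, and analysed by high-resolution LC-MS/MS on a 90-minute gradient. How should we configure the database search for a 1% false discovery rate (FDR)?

A search also defines acceptable candidates beforehand, and brief digestion may leave many outside that definition.

| Rule | Real cases excluded |
|---|---|
| Expected reversal voltage | Tiny currents |
| Standard fragment length | Fragile nucleosomes |
| At most two missed cleavages | Long, partly cut peptides |

Default settings could therefore shrink the catalogue. Tiny currents need a different measurement, and short DNA fragments a separate analysis, but here widening the rule should suffice.

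In Gram-negative bacteria prepared this way, heavily miscleaved peptides can predominate, and allowing five missed cleavages typically yields about 2.4 times as many peptides as two. Yeast needs checking. Plot the masses of all fragmented precursors, including unidentified ones, and look for a large share above 3,000 Da. Admit peptides up to about 6,000 Da, search at limits of two through five at 1% FDR, and continue if counts keep climbing. Adopt the smallest limit near the plateau.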